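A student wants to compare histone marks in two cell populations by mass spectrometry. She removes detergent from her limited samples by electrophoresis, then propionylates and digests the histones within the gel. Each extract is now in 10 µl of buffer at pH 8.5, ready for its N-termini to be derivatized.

**Why shouldn't she copy the in-solution reaction?**

With gel extracts, 1% phenyl isocyanate for 60 minutes gives incomplete labeling, which divides the signal and can obscure rare marks. Added time alone may not solve this.

**What should she do instead?**

Working in a fume hood, she should pipette 3 µl of fresh 5% (v/v) phenyl isocyanate in acetonitrile into each extract, then incubate for 90 minutes at 37 °C.

**Is success guaranteed?**

No, the evidence is limited. She should test an expendable gel sample, searching with the label as a variable modification to expose unlabeled peptides.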